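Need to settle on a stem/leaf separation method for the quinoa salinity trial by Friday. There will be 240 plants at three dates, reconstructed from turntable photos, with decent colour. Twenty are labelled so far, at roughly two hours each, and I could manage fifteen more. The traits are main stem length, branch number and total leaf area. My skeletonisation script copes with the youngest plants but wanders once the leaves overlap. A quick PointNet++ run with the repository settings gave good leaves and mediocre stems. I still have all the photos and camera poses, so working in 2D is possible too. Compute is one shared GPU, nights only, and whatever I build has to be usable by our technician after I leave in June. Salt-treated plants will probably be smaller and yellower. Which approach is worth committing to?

I'd commit to segmenting the photos in 2D and voting the labels onto your point clouds. A pretrained image network needs relatively few labelled plants, and photos preserve thin stems better than reconstructions do. You can also generate training masks by projecting your twenty labelled clouds through the camera poses, so that effort carries over.

Use a U-Net with a pretrained ResNet-34 encoder, 512 pixel crops and 20 to 30 views per plant. Start with cross-entropy plus Dice loss, Adam at 0.0001 and about 40 epochs, saving checkpoints nightly. Apply a depth test when projecting in either direction, so hidden stems don't inherit leaf labels, and ignore uncertain mask edges. Vary hue, brightness and scale, and spend your remaining annotation on salt-treated and older plants, correcting predictions to save time.

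Skeletonise only the stem points for length and branch number, which should remove much of your script's wandering. Set a minimum branch length and a consistent rule for petioles. Mesh the leaf points for area, checking that you aren't counting both surfaces.

Before Friday, overlay projected labels on photos from three plants, then train on fifteen and test on five, including your most crowded. If the overlays are misaligned and the poses can't be fixed, use PointNet++ with stronger augmentation, since default settings aren't a fair test on so few plants. Before shifts and tilts, try vertical-axis rotation and unclipped coordinate jitter at 2, 4, 8 and 12% of plant height, feeding in the original colours and normals. Even jitter that wrecks organ shapes can curb overfitting, so choose by held-out stem F1. If GPU access or maintenance is the bigger obstacle, choose a random forest on colour and multiscale shape features, which runs on a CPU but tends to struggle where organs touch.

Make the final call on trait errors. Measure about twenty plants by hand across treatments and ages, using spares for destructive leaf area. Watch for treatment bias, because bushier controls hide more leaf, which can shrink the apparent salt effect under any method.

For the handover, build one command that produces a CSV and a checking image per plant, pin the software versions, and have your technician run a batch unaided by May.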